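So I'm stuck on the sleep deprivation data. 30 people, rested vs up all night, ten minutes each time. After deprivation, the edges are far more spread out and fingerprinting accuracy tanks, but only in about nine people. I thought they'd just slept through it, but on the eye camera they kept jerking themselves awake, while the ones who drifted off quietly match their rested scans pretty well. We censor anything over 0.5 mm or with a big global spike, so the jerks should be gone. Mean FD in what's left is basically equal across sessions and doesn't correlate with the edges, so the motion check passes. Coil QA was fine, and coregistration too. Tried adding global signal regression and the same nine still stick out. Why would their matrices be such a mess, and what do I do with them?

My best bet is that those nine have too little data left. Every jerk costs frames, while the quiet sleepers keep nearly all of theirs. Correlations from a few minutes are noisy, which widens the edge distribution and ruins fingerprinting. Your motion check misses this because it only describes the surviving frames, and global signal regression can't replace lost data.

Plot edge spread against retained minutes for every scan. Then apply each person's deprived censoring mask to their own rested run and redo the denoising. If the rested matrix becomes equally messy, you have your answer.

If it holds up noticeably better, there are two other candidates:

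- The jerks may leave artefacts that outlast the censoring, since spin history effects and the gasp on waking can disturb the signal for seconds to tens of seconds. Look for bands after each gap in carpet plots, and try dropping one frame before and 10 to 20 seconds after, comparing against equal frame loss elsewhere.
- Repeated swings between sleep and waking may really alter the signal. Use the eye video to compare stable and transitional stretches of equal length.

Also rerun your motion check within each session using the proportion of frames retained, since edges can track data loss without tracking mean FD. Compare the resulting correlations with a null made by shuffling that proportion across people, aiming by convention for over 95% overlap. If it fails, revisit denoising before excluding people, then recheck. This tests for systematic bias, so a pass doesn't rule out extra noise.

If data loss explains it, set a minimum of about five retained minutes and trim both sessions to the same frame count within each person, or across everyone for fingerprinting. Check the remaining degrees of freedom too, because bandpass filtering plus a large nuisance model can use up nearly all of them. Fit filtering and regression together on the retained frames, with fewer regressors if necessary.

Report results with and without anyone below the minimum, since excluding them removes the people who fought sleep hardest. If most of the nine fall short, fall back on network averages or shrinkage estimates in a mixed model that allows shorter scans more variance. For future sessions, collect 20 minutes or more in short runs, talking to participants between them.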